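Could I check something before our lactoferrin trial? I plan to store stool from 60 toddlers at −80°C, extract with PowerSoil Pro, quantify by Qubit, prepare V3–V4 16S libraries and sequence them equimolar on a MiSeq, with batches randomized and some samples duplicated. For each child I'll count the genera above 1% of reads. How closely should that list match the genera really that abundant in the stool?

Think of a bacterium leaving the child. It meets oxygen and cooler temperatures, and strict anaerobes stop growing, but their DNA remains countable. Escherichia can keep dividing, so a warm day in transit could lift it over 1%. A few chilled hours should change little, and at −80°C the composition is effectively fixed, even if cells rupture.

Next it must break open. Tough-walled Bifidobacterium, common in toddlers, can be missed by gentle extraction, but PowerSoil Pro includes vigorous bead beating, so losing an abundant genus is unlikely.

Finally, its 16S genes are copied. Genera differ in copy number and primer fit, which, together with remaining lysis differences, can shift their shares by roughly two- to threefold. That could move a genus at 0.7% or 1.5% across your line, but rarely one at 10%. Duplicates will share this bias, while equimolar pooling simply evens out depth between samples.

You should expect a good match for the dominant genera, with several borderline ones gained or lost per child, so the count will be approximate. Your plan is sound for comparing arms. Chill and freeze promptly, keep the bead beating consistent, and describe the result as genera above 1% of 16S reads.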